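Does a peak in the expected place contain everything of interest? A membrane complex, labelled at its ligand-binding regions and partly digested, can run normally through a gradient while leaving a strongly labelled piece near the top, perhaps freed by detergent. Reading only the peak exaggerates the other regions' shares. Proportions in a retained fraction need not describe the whole.

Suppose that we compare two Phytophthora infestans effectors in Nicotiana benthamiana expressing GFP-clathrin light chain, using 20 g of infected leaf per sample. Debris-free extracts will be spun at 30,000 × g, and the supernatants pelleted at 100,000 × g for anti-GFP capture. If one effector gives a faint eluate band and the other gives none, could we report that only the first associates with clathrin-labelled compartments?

That claim would also rest on a single fraction, although separation can send much of a signal elsewhere. The fast pellet stands in for the gradient peak, and the slow pellet for the neglected top. Both effectors could read so low that a trivial difference puts just one above detection, creating false specificity.

In these leaves, effectors are captured chiefly from the 30,000 × g pellet, whatever the textbook size of coated vesicles suggests. Gradual uncoating probably leaves clathrin on larger compartments. No fold difference is established, so the missing signal cannot be restored by calculation.

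1. Resuspend the 30,000 × g pellet without detergent and use it for the main capture.
2. Capture the fast pellet separately for each new effector.
3. Do not choose between pellets from crude blots, since both can show bait and cargo.
4. Compare eluates from equal tissue, recording total cargo and cargo per captured bait.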